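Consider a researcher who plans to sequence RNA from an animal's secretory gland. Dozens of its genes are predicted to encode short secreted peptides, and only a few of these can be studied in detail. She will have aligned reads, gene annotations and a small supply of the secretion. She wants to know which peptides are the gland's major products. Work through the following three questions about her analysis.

Question 1. Most people would begin by ranking the genes on transcripts per million (TPM). How can that mislead her?

Answer. TPM covers the entire transcript. Some peptide genes have much greater read depth in a long 3′ untranslated region (UTR) than in the coding sequence (CDS), which places them near the top even though their peptides are scarce or undetected. Probably the score exaggerates how much coding RNA is present, but the source of the surplus reads remains unexplained. The established case is a related pair of ant venom genes, and how often other animals show it is not known.

Question 2. How should she examine her leading genes?

Answer. She should look at their alignments, confirm their boundaries and compute (mean 3′ UTR depth)/(mean CDS depth). This needs reads from along the transcript, since libraries limited to 3′ ends can mask the pattern and need peptide evidence to support their rankings. Even coverage justifies keeping TPM, however long the UTR. She should judge uneven coverage against well-expressed transcripts from that library with similar total and UTR lengths. Comparable skew in those controls means she must attend to library bias first. Much stronger skew in the candidate means she should exclude mapping errors and then rerank. The test establishes an imbalance, but leaves open whether coding RNA is rare or merely captured poorly.

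Question 3. What should she do about a gene whose imbalance is its own?

Answer. She should first try scoring all candidates by CDS depth, which is (aligned bases within the CDS)/(CDS length). UTR reads then contribute nothing. An improved prediction is not assured, and a good candidate with a poorly captured CDS could fall, so she should report the TPM order too. Disagreements call for mass spectrometry of the secretion. Because untargeted analysis can miss a peptide, an important candidate deserves a calibrated, targeted assay before removal. She should count the disputed gene's peptide among the major products only if it measures as abundant.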